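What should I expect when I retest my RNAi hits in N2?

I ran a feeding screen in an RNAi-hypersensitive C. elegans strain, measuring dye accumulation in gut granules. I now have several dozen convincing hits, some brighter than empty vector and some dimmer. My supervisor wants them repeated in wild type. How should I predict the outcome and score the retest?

Most people predict the same effects, only smaller, and test each hit in its original direction. That allows sign changes only near zero, so a strong opposite response gets filed under "failed to replicate."

Many hits will shrink, because knockdown is weaker and you selected extreme values. But predict a separate handful that reverse, sometimes strongly. Enhanced RNAi reaches resistant tissues, notably neurons, where a gene may oppose its role elsewhere. Partial and severe depletion may also have opposite outcomes within one tissue, so gut-specific genes are not exempt.

1. Run both strains side by side at matched stages. Above all, use two-sided tests and keep the hits that disagree.
2. Include pgp-2 and glo-3 knockdowns, which should lower the signal in both strains.
3. Calculate effect = log2(knockdown signal / that strain's empty-vector signal). Plot N2 against the enhanced strain with the identity line and both zero axes. Inspect the opposite-sign quadrants even if the correlation is good.
4. Label hits retained, weakened, unresolved or reversed. A reversal requires confidence intervals on opposite sides of zero, followed by independent confirmation.
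5. Check images of reversed hits for arrest, small size or gut damage, which could change uptake indirectly.
6. Feed the enhanced strain RNAi bacteria diluted with empty-vector bacteria. If the N2 direction appears, knockdown depth is the likely cause. Otherwise, compare gut-restricted with neuronal knockdown.
7. Check a mutant allele or tissue-specific rescue before calling a reversed gene a positive or negative regulator.

Allow for roughly one reversal in twenty hits, possibly more, but let your paired retest settle the rate, because the evidence is thin. Both mechanisms remain untested, and these steps are reasoned checks rather than a validated protocol. Batch effects or the enhancer mutation's own physiology could also contribute.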